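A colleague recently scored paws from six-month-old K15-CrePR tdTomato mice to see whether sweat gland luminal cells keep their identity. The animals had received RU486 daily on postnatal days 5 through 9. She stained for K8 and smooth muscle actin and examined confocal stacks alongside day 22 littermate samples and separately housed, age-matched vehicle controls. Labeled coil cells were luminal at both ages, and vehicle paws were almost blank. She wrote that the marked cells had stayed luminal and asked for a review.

Her reading is sound. This driver causes trouble for luminal tracing when RU486 is given to adults, because it then marks long-lived myoepithelial cells too, and those can be mistaken for luminal progeny. Her mice were treated on days 5 through 9. They were adults only at collection, and broader K15 activity later in life does not add label without drug, apart from leak, which her vehicle controls address.

Laboratories have had mixed success with early selectivity, so anyone using it should check their own baseline. Her day 22 stacks serve that purpose. Dividing labeled myoepithelial cells by all labeled coil cells for each mouse documents the clean start, and the same calculation at six months documents the outcome.

She should write up the result as planned, showing both ages and the vehicle counts, with coil, duct and epidermis listed separately. The conclusion applies to the marked cells in uninjured glands over the period observed. She has no reason to change the schedule or repeat the chase.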